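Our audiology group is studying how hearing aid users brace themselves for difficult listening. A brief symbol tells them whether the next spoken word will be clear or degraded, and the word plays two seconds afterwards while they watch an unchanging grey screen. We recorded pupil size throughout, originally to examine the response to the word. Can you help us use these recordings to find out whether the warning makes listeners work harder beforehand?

Yes. Make your outcome the pupil's growth per second as the word approaches. Listeners probably brace at the last instant, and pupil size takes time to catch up. Two conditions can therefore have almost equal averages relative to a pre-symbol baseline while one is rising distinctly faster.

First, align the blink-corrected recordings to word onset and select about 700 ms before to 300 ms after. That final portion still mostly reflects anticipation, as processing the word takes roughly 400 ms to affect the pupil. Next, average each listener's trials by warning type and run a linear regression of size on seconds. Compare the time coefficients with a paired test. A more positive coefficient after the "degraded" warning suggests greater preparation.

The interval is borrowed from a small evidence base in visual tasks. Before testing, adjust its start to where your combined trace begins its last ascent. Afterwards, confirm that the ascent is nearly linear and that neighbouring intervals agree in direction. Retain mean size as a supporting outcome, and remember that differences after the word may partly carry over from anticipation.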